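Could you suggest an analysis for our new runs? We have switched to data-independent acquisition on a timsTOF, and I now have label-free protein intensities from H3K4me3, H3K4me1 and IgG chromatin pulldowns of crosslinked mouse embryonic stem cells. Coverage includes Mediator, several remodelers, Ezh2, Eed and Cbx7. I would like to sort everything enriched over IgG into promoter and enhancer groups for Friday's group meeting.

First flag all PRC1 and PRC2 members, including Ezh2, Eed and Cbx7, as unreliable. Whatever the instrument, a pulldown reflects marks across a protein's entire territory. Polycomb spreads around repressed promoters where both marks are low, so expect near ties, with PRC2 falsely edging toward enhancers even in consistent replicates.

Then divide mean H3K4me3 intensity by mean H3K4me1 intensity. Provisionally assign ratios above one to promoters and those below one to enhancers, listing Polycomb separately and leaving other near ties ambiguous. Evidence across protocols is thin, so check against ChIP-seq over whole domains.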